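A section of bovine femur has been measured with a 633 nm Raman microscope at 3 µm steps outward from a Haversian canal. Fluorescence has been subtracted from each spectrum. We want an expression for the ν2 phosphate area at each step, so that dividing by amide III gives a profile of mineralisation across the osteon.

The laser samples mineral and matrix together, so their signals add:

I = background + phosphate + organic shoulder.

The shoulder peaks near 393 cm⁻¹ and covers about 380–410 cm⁻¹. Integrating everything therefore overcounts mineral, while anchoring the baseline there overestimates background and removes phosphate.

Instead, anchor near 375 and 500 cm⁻¹ and fit that interval with five non-negative Gaussians: one organic near 392, and four width-limited phosphate terms starting at 420, 430, 450 and 460 cm⁻¹. Integrating only those four gives

A(ν2) = 1.0645 × Σ(height × full width at half maximum).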